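Confirmation tests in a water laboratory are meant to establish whether a colony is Legionella pneumophila. It should need cysteine to grow, and it should clump antibody-coated beads. Yet some real isolates, for reasons unknown, grow sparsely without cysteine and leave the beads unclumped. They are rejected, and contamination is undercounted.

Biochemists make a similar error with antibodies against the motif that the kinase Akt phosphorylates. They list only perfect matches as possible binding sites, although the antibody accepts partial ones too. Mutate the sole perfect match, and the band may remain. In both fields, a description of the typical case has become an entry requirement.

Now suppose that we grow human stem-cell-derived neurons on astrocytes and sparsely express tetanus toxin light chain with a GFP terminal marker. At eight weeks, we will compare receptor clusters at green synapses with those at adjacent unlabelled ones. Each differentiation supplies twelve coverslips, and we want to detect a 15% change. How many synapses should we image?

Before calculating, notice our own entry requirement: a terminal must glow to count as affected. Whatever is real but faint goes into the other pile. Weakly expressing terminals are our odd isolates and partial motifs, with the added nuisance that they become controls. If a third of the controls were silent, a 15% change would appear as about 10%, and more synapses would only sharpen the wrong estimate.

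In sparsely infected cultures, this enzyme can cleave VAMP2 in many terminals that show no GFP. We can widen a list of motifs, but no cutoff sorts invisible terminals. Whether our human neurons behave this way needs checking, by staining for bassoon and intact VAMP2 with and without toxin. So give six coverslips the toxin vector and six a reporter-only vector on the same day, and compare green synapses with green synapses. Then use pilot variation between coverslips, blocked by differentiation, to decide how many coverslips you need.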